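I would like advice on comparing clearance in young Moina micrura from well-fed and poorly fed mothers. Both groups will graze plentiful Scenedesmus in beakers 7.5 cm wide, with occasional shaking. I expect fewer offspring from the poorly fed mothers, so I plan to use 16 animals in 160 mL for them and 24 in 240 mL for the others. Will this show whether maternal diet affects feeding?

Most people would match animals per millilitre, as you have, and let the clearance formula handle volume. However, your larger fill raises the depth from about 3.6 to 5.4 cm. Deepening water at a fixed diameter lowers Moina clearance, and oxygen and grazer-free counts give no warning. You could hide a benefit of good maternal feeding.

The best fix is to give both groups 16 animals in 160 mL, with identical beakers and shaking.

If you need 240 mL, first try preserving the ratio of depth to diameter. Multiply both by the cube root of 1.5, giving a vessel about 8.6 cm wide filled to 4.1 cm. Scaling is not a proven cure, so compare both setups simultaneously using one batch of offspring. Start with six grazed and six grazer-free vessels each, matching animal size, density, food, light and mixing, and set your tolerable difference beforehand.

Accept both setups if the confidence interval lies within that tolerance, and add replicates if the answer is unclear. If they differ enough to matter, use 160 mL throughout.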